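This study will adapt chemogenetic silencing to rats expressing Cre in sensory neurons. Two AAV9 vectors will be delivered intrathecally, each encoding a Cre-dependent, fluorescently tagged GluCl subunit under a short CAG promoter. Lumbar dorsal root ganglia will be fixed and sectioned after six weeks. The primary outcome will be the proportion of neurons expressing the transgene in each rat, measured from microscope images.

Tag immunostaining can be too faint for easy counting even when GluCl channels are functional. This is known for these vectors in Nav1.8-Cre mouse ganglia with one anti-GFP protocol. Its extension to rats is not established, so we will check for it before scoring the cohort.

Pilot sections from injected Cre-positive and uninjected rats will be stained and imaged identically, with adjacent sections kept RNase-free. Staining will pass if per-neuron intensities show a distinct positive population, the other neurons match uninjected tissue, and counts are stable across nearby thresholds. Failure will not be taken as evidence of low protein or inactive channels.

The alternative assay will be RNAscope with an eGFP probe. Positivity will require intensity above the mean plus two standard deviations of matching negative-control probe sections. Because the probe recognises either subunit, this outcome will be described as tag mRNA positivity. Injected Cre-negative rats will provide the leak estimate for whichever assay is used.

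We will count with antibodies if the pilot passes, and with RNAscope if it fails.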